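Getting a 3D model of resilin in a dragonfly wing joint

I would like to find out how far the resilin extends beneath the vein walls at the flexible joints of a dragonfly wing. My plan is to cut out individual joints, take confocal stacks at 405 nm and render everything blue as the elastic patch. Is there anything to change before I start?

Best answer: A quick rendering could show resilin running under the vein when you are really seeing the vein's own cuticle. In adult froghopper and planthopper pleural arches, chitinous cuticle gives blue fluorescence at 405 nm, and Acridine Orange is used to pick out the resilin. Whether the same confusion occurs in dragonflies, and whether the dye is selective in thin wing cuticle, remain open questions. I would start with it and verify the pattern.

First photograph each joint under wide-field ultraviolet through a DAPI filter set. Then give it a night in 0.01 mg/ml Acridine Orange, made up in PBS with 1% Triton X-100. Take it through ethanol into methyl salicylate. Use 488 nm and a 520–580 nm window for the dye, and 405 nm and a 410–465 nm window for cuticle. Scan an identically mounted, unstained joint at the same settings.

If the staining stands well above that background and matches your ultraviolet picture, build the model from the dye channel.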